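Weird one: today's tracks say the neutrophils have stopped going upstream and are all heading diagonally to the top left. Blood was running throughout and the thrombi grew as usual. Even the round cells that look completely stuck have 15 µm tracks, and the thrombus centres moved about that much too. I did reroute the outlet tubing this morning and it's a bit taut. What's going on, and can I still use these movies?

Your slide was almost certainly drifting, pulled by the taut outlet tubing. Stuck cells and thrombi moving together by the same distance means the whole field moved, adding the same diagonal displacement to every track. The movies are very likely usable, provided they stayed in focus.

To confirm, plot x and y against time for five or more stuck cells spread across the field. Matching traces mean simple translation. If they differ systematically from one side to the other, the slide also rotated and needs a rigid-body correction.

The quickest repair is to take the median frame-to-frame displacement of those reference cells, sum it over time, and subtract that from every track. Fixed debris is an even better reference. If sudden jumps have broken the tracks, register a copy of the movie with Fiji's Correct 3D Drift, which also handles 2D, apply the same shifts to every channel, crop to the shared area and track again. Use a region containing stationary features, because growing thrombi shift their own centres and crawling cells would bias the correction.

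Afterwards, check a few stuck cells that you didn't use as references. They should stay within a micron or two of where they started. Recalculate speed and direction, and reapply any displacement filter, since drift will have let stationary cells pass. I'd expect the upstream bias to return, but judge the correction by the stationary objects. Drop stretches where focus was lost, and exclude runs where the tubing pulled hard enough to cause a leak or admit air, since that changes the flow.

Before the next run, give the outlet a slack loop and tape it to the stage so that any pull lands on the tape. Reseat and clamp the slide, then record five minutes with buffer flowing. If it still creeps, let the stage and holder warm up for another half hour and repeat.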